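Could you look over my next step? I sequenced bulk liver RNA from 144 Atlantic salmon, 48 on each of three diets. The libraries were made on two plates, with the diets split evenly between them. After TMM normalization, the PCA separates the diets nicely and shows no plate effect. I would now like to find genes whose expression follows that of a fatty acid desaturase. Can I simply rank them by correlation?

Check the genes against library size before ranking them. Many genes' counts do not grow in proportion to library size, and TMM gives each fish only one factor. From its form, we should expect it to leave trends in some genes and introduce them in others, which your PCA need not reveal. Genes trending with your desaturase would climb the ranking, while true partners trending the other way could drop out.

1. Sum the filtered raw counts per fish and take logs to get L.
2. Compute the Spearman correlation of every normalized gene with L. Chance puts about 95% within ±2/√144, or ±0.17. Look for an excess at either end.
3. Plot the desaturase, A, and each leading candidate, B, against L. Compare rAB with the partial correlation (rAB − rAL·rBL)/√[(1 − rAL²)(1 − rBL²)].

If dependence is negligible, rank as you planned. If it is present, apply RUV-III with pseudo-replicates.

4. Work on log raw counts. Each diet-by-plate group exceeds the required 12 fish, so in each one average the three largest libraries and, separately, the three smallest. That gives six pairs.
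5. Subtract each pair's mean from both members. The top k right singular vectors of the resulting matrix form the rows of α.
6. Pick control genes that reflect the technical variation but barely respond to diet, starting with housekeeping genes.
7. With Y as the fish-by-gene log counts, Yc its centred control columns and αc the matching columns of α, calculate W = Yc·αcᵀ(αc·αcᵀ)⁻¹. Rank using Y − Wα.
8. Repeat step 2, and take the smallest k that clears the dependence while retaining diet differences and familiar co-expression.

If some biological trait tracks library size, correction can erase it too. Confirm your best candidates by qPCR, and consider separately whether liver cell composition explains them.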